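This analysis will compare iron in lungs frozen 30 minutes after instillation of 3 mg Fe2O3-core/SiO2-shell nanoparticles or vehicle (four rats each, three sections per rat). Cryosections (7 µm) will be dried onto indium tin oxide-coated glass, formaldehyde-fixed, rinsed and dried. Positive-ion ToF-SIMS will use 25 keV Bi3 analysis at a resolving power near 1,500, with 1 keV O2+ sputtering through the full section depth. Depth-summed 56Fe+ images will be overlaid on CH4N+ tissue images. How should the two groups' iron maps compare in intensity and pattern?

The dose supplies roughly 1 mg of iron, depending on shell thickness, against perhaps 0.1 mg of endogenous lung iron. Thirty minutes allows little clearance or dissolution. Rinsing may remove loose particles, but retained agglomerates will contain tens of percent iron by mass, compared with hundredths of a percent in dried tissue.

The main concern is the identity of the peak. Separating 56Fe+ at 55.935 from the silicon dimer at 55.954 requires a resolving power near 3,000, so they will merge at 1,500, along with CaO+. Dimers from the shells would merely mark the same particles. The slide matters more, because its coating, roughly 20 to 150 nm thick, is exposed in the airspaces and may be sputtered away before several hundred nanometres of dried tissue are cleared.

To obscure the deposits, this background would have to rival their signal per pixel. Oxidized silicon emits mainly atomic and oxygen-containing ions, with the dimer at roughly a percent or less of Si+, whereas iron oxide gives Fe+ efficiently. For comparable eroded thicknesses, a compact deposit should therefore outshine glass by roughly one to two orders of magnitude. However, deposits occupy few pixels and bare substrate occupies many, so background could contribute substantially to whole-field totals and hide the faintest deposits.

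Dosed lungs should show intense, patchy iron foci along the CH4N+-positive septa and in some alveolar cells, with considerable variation between fields. Controls should lack these foci and show much weaker signal from tissue and residual blood, possibly with a diffuse airspace background shared by both groups. The comparison should use background-corrected focal intensity on a common scale. Checking that 54Fe is about 6% of 56Fe, and excluding cycles after indium falls and substrate silicon rises, will keep that background from being read as iron.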